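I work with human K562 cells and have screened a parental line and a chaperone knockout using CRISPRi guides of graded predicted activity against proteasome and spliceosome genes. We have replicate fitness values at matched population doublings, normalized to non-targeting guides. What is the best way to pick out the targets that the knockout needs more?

Subtract parental from knockout fitted fitness at zero predicted activity for every gene, using sigmoid fits with free intercepts. Also calculate the usual area score, the mean difference across activities. Report genes whose 95% interval excludes zero on either score, adjusting for false discoveries across both. Negative differences mean greater need in the knockout.

Area alone can overlook your most sensitive targets. Most guides flatten both lines equally, so added sensitivity appears only with the mildest guides and gets averaged away. Check that several mild guides support each such hit.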